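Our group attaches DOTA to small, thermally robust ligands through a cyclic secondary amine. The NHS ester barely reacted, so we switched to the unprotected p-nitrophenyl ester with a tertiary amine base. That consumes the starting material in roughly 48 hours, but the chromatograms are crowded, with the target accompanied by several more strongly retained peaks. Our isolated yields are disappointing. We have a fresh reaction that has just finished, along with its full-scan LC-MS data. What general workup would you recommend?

The most useful change is likely to be warming the finished reaction before you purify it. Consumption of the amine does not show that all the conjugate is in its final form. Part can bear one, two or three p-nitrophenyl groups on the DOTA unit. Collecting only the target peak loses that entire share, although the extra groups come off with heat.

First, calculate four neutral masses by adding 386.18, 507.20, 628.22 and 749.24 to the mass of your amine. The lightest is the target. Extract their ion traces, remembering that the 121.02 spacing becomes 60.5 for doubly charged ions. If none of the heavier three appears, omit the heating and investigate the other peaks separately.

Second, if you find any of them, hold the stirred mixture at 70 °C for 3 hours with its base and solvent still present. Acidifying or concentrating beforehand is likely to slow the conversion. Try a small portion first for any ligand of doubtful stability, and never apply this to antibodies or other molecules that warm base would damage.

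Third, analyse a cooled sample. Success means that the heavier species have gone and the target has increased. Do not judge by released p-nitrophenol, which also comes from surplus reagent. If conversion is incomplete, extend the heating an hour at a time, and stop at any sign of decomposition.

Finally, cool and evaporate the mixture, then separate it on C18 using water/acetonitrile with 0.1% TFA. The 317 nm channel shows where nitrophenol elutes. Lyophilise the fractions that reach 95% purity and contain neither adducts nor metal complexes.

How the adducts arise is unsettled, and their amount may change with the reagent batch. Compare your own traces before and after heating to see what you gain, allowing for the extra UV absorbance of the nitrophenyl groups.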